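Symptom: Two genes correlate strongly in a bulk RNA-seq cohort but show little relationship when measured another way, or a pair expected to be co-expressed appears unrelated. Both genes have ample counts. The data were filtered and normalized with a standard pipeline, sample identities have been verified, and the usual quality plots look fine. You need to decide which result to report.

Likely cause: Scaling assumes counts are proportional to library size. Genes that break this assumption retain or gain trends, which inflate a correlation when aligned and lower it when opposed. Neither single-batch processing nor clean PCA protects you.

Check: Calculate Spearman correlations between all normalized genes and log library size. For n samples, substantially more than 5% outside ±2/√n signals dependence. Plot your pair against library size as well.

Fix: If dependence exists, adjust genes individually, using RUV-III with pseudo-replicates or per-gene regression on log library size. Recalculate, checking that known biology survives.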